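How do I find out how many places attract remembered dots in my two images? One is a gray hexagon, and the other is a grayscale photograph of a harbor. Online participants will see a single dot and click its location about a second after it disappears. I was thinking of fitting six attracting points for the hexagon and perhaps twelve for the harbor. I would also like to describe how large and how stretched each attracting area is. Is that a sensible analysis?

If one person's remembered position becomes the next person's target, the dots drift into clusters of graded density. On geometric shapes, these sit toward edges and vertices and are more numerous than the classic prototypes. In photographs of natural scenes, even 20 fitted prototypes capture the pattern badly. Fitting six or twelve can never show you more than six or twelve, and points will not describe stretched areas. The likely reason such fits do poorly is that they collapse broad regions and overfit noisy individual answers, while chains build up the biases people share.

Use serial reproduction to get the whole map.

1. Give each image about 500 chains, with starting dots drawn uniformly at random.
2. Display the image and dot for one second, wait one second, and take the click with the image moved to a random screen position.
3. Show that clicked location to somebody who has not yet served in that chain, and continue for about 20 iterations. This takes roughly 10,000 responses per image, but each participant can contribute once to many chains.
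4. Compare the distributions from the last iterations to confirm that they have stopped changing.
5. Smooth the final dots with a Gaussian kernel, using 0.025 of image size for the hexagon and 0.04 for the harbor.
6. Record the position, strength and elongation of each region. Don't use an edge or corner detector as a shortcut, because clusters also appear at illusory corners.

As for how many there are, the peaks you count will vary with smoothing and sample size, so don't present the total as a validated number of attractors. Exposure matters too, since viewing for 200 to 300 milliseconds gives a simpler map. Publish both densities in full, and attach your kernel widths and viewing conditions to any count you quote.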